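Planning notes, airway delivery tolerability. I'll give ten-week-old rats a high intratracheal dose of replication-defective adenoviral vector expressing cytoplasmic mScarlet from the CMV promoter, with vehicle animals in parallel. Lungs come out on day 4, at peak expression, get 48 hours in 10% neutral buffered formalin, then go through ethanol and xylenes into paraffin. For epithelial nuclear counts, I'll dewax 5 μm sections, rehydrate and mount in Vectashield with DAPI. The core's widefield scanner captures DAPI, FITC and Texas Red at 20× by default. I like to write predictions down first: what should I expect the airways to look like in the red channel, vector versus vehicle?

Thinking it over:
My first instinct is that both groups will look alike, because paraffin processing is hard on fluorescent proteins and I am using no antibody. What the camera sees, though, depends on how much protein was made, what fraction stays fluorescent, and whether that remainder clears the tissue background. Losing most of the signal need not make it invisible.

The starting amount should be very large. Adenovirus enters intact airway epithelium inefficiently from the luminal side, and instilled liquid spreads unevenly, but those limits mainly make transduction patchy. After a high dose, cells that do take up vector should be packed with CMV-driven mScarlet on day 4. Inflammation may shed some, although it is early for substantial T cell clearance.

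Processing is the real uncertainty. Two days in formalin will dim the protein, but will also crosslink it into the cytoplasm so it cannot wash away. Ethanol, xylenes and hot wax will denature much of it. Still, the mature chromophore is covalently built into a sturdy barrel, and molecules that stay folded can emit once rehydrated. I have no boiling retrieval step to finish them off. If a cell began hundreds of times brighter than background, a few percent surviving would be enough, though whether reporters stay visible after paraffin embedding varies from lab to lab.

Detection seems unlikely to erase that margin. Texas Red filters are an imperfect but workable match for mScarlet, and a glycerol-based mountant should be tolerable. Fixed lung autofluoresces, especially in red cells and elastic fibres, but those have recognisable shapes and also glow in FITC. Automatic scaling could make vehicle sections look deceptively bright, so I'll compare the groups at identical exposure and display settings.

My prediction is that vector airways will show scattered cells and short runs of epithelium with distinct red cytoplasm and no matching FITC increase, while vehicle airways show only autofluorescence. I put this at roughly three chances in four. Since that risks revealing treatment during nuclear counting, I'll count from exported DAPI images alone.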